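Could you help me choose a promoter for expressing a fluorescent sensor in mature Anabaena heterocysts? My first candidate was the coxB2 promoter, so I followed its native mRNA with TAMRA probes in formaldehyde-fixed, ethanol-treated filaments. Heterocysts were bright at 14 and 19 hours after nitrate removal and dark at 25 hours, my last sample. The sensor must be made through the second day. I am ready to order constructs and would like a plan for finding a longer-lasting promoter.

Keep your candidate, and extend the time course to 48 hours before ordering replacements. Your final sample falls where ethanol-treated heterocysts can temporarily stop labeling, probably because the fresh envelope keeps probes out. Signal can return in older cells, so your screen could reject a suitable promoter.

1. Repeat 19 and 25 hours, and add 32, 40 and 48. The timing is poorly established and needs mapping in your cultures.
2. After fixation, use 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, and one more at room temperature.
3. Identify mature cells by weak pigment and thick envelopes before viewing probe signal. Do not dismiss late positives as fresh proheterocysts. Score the fraction labeled at each stage against matching unprobed cells.
4. Run a ribosomal RNA probe in parallel. If it also fails at 25 hours, that sample cannot rank promoters.
5. Check the transcript by RT-qPCR in enriched heterocysts, since cells that regain labeling may be unrepresentative.

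If the RNA persists in mature cells, build your first test construct with this promoter.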